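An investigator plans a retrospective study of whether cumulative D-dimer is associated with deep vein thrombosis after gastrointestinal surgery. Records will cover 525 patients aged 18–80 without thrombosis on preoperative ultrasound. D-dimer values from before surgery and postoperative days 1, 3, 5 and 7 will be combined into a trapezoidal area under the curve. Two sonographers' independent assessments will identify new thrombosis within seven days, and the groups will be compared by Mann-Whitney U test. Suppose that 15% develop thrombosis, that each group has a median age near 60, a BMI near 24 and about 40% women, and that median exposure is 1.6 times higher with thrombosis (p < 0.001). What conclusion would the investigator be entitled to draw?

I first wonder whether these unmatched groups simply contain different kinds of people. Age, sex and body mass can affect D-dimer, but explaining a 1.6-fold difference would require a substantial imbalance. The groups are similar on all three, so I find that unlikely.

Then I picture a D-dimer fragment. It is released when plasmin cuts cross-linked fibrin, in either the surgical wound or a venous clot, and is cleared with a half-life of roughly eight hours. Each sample therefore reflects recent fibrin breakdown. If a clot forms on day two, its fragments feed the values on days three, five and seven. That could account for much of the difference, as could more extensive surgery or cancer. These possibilities would matter for a claim about prediction or cause, but the stated question is association.

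I think the investigator can conclude that, in this cohort, cumulative perioperative D-dimer is significantly associated with new deep vein thrombosis within seven days, with a median 1.6 times higher in the roughly 79 affected patients than in the other 446. This is an unadjusted association, unlikely to be explained by age, sex or BMI. It does not establish that the elevation preceded the clot, caused it or independently predicts it.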